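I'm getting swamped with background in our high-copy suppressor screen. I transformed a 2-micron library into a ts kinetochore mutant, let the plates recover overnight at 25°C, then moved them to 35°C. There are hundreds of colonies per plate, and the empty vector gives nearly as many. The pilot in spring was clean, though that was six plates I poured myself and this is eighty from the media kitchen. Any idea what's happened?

My best bet is that the plates aren't getting hot enough, soon enough. Six plates warm quickly, but eighty in stacks can take many hours and block the incubator's airflow. After an overnight recovery, that allows extra divisions, and if 35°C is close to your allele's cutoff, running a degree low may let everything grow. Spread the plates unbagged in stacks of two or three, and put a probe in a dummy plate among them. Heavier background in the middle of the stacks would support this.

Next is the medium, since differences in pH, salts or drying can shift a ts cutoff. Compare recipes and confirm the dropout by streaking untransformed cells at 25°C, although a complete lack of selection would usually give a lawn. The third possibility is a jackpot of revertants in your starting culture. For that, start from several single colonies, grow them at 25°C, and use one that tests clean.

To tell these apart, restreak a dozen empty vector colonies alongside transformants that have never left 25°C. Use both kitchen and homemade plates, in a single layer at a verified 35°C. If everything dies, the problem was warming. Growth only on kitchen plates implicates the medium, while background colonies that grow on both when the controls die are revertants or suppressors.

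Before repeating the screen, test empty vector at your real plating density at 35, 36 and 37°C on the batch you'll use, with the wild-type gene on a plasmid as a positive control. Take the lowest clean temperature, since going hotter loses weak suppressors. If background persists, cut the recovery to four to six hours and run about twenty plates at a time.

Keep the current plates for now. Unless the colonies are revertants, replica plating onto prewarmed plates at the clean temperature may rescue the screen.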